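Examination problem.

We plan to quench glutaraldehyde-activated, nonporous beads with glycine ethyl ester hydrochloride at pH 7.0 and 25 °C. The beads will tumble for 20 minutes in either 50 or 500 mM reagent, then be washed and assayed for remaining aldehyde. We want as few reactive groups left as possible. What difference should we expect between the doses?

Specimen answer. Slow penetration need not concern us, since the beads have no pores.

The plan does, however, intensify one step tenfold, and gains often reverse when a treatment's unwanted effects grow with it. Extending hot lysis of blood spots overnight can lose scarce parasite DNA, by an unknown route.

Here intensity means dose, and the desired return is aldehyde blocked within 20 minutes. Assuming that 500 mM wins could leave us with the more reactive beads.

An amine hydrochloride brings its own salt. This probably explains why lysine hydrochloride colours 15 mM glutaraldehyde fastest near 50 mM, with 200 mM slower than 20 mM. For another amine on a surface, the direction remains uncertain. Test 20, 50, 100, 200 and 500 mM, with 50 mM plus 450 mM NaCl as a salt match. Assay at 5, 10 and 20 minutes for speed, and separately at 24 hours for completeness. Choose whichever leaves least aldehyde by the deadline.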